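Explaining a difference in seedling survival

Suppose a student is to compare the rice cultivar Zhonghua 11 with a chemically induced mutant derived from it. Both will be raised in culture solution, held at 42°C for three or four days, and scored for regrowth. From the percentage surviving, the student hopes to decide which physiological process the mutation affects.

Survival under these conditions depends on the air as well as the temperature. Shoots lose water despite their submerged roots, and Zhonghua 11 fares worse at 65% relative humidity than at saturation. The advantage of a water-conserving mutant such as hst1 narrows in saturated air. Some of it persists, possibly through faster induction of heat shock proteins. A single humidity leaves these contributions mixed together.

The student should therefore cross genotype with humidity, using 65% and 100%, and score survival ten days after heating. Solution is replenished daily, and leaf and solution temperatures are logged to distinguish drying from heating. Exposure must be long enough to keep humid-air survival below its ceiling.

Leaves are also sampled through 36 hours, because differences may need a day to appear. Their relative water content equals 100 × (fresh weight − dry weight)/(turgid weight − dry weight), with turgid weight taken after overnight soaking.

Where better hydration accompanies a survival advantage that diminishes at saturation, the student should attribute part of the tolerance to water conservation.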